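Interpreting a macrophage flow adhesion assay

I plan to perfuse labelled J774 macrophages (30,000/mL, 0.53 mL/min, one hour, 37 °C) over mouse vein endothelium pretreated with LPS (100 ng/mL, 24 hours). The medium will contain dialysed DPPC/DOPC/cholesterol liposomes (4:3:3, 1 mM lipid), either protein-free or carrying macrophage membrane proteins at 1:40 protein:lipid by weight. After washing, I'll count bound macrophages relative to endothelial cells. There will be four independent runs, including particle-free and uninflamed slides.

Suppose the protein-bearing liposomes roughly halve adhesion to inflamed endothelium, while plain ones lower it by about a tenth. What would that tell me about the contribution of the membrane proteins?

Your most useful comparison is between the two liposome types, because they share lipid composition, dose and handling. One thing to consider is whether 1 mM particles injure cells, so that fewer macrophages stick. That is roughly 0.65 mg/mL of well-tolerated, neutral phosphatidylcholine and cholesterol, dialysed and applied for only an hour. Your plain liposomes also put the combined effect of lipid toxicity and nonspecific obstruction at about a tenth. To explain a halving, the roughly 16 µg/mL of added membrane protein would have to make the particles substantially toxic, which is unlikely with a dialysed preparation. Counting relative to endothelial cells allows for modest monolayer loss, and serious damage should be visible in your images.

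I would therefore read the result as good evidence that incorporating the membrane proteins accounts for most of the inhibition. Adhesion falls from about 90% to 50% of the particle-free value, an extra 40 percentage points, or roughly 45% relative to plain liposomes. Competition for endothelial adhesion molecules is a plausible explanation, although this assay doesn't identify the proteins responsible or show which cell type they act on.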